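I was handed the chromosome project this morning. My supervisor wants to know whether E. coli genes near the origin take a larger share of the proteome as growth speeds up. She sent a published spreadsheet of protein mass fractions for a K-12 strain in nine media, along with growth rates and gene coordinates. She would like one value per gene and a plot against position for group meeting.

I could fit this spreadsheet today, but its slopes would reflect one laboratory's errors and media. Many might point the other way elsewhere, so I couldn't trust a flat plot, or even a rising one.

Most of my effort should go into finding the other wild-type, steady-state datasets with at least a twofold growth range. I want dozens of conditions. I'll match gene identifiers, divide mass fractions by molecular weight, and renormalize. Genes need detection in half a dataset's conditions, and I'll try zeros both with a pseudocount and as missing.

Can I stack everything? No, laboratory offsets would leak into the slopes. Each dataset gets its own regression of ln(fraction) on growth rate, giving k and its standard error SE. Genes found in most datasets then get Σ(k/SE²)/Σ(1/SE²), provided no tiny dataset hogs the weight.

Will that be enough data? I'll rebuild everything from about 100 random condition subsets at several sizes. If the positional correlation hasn't leveled off, I'll tell her it is probably understated. I'll show each dataset's trend too.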